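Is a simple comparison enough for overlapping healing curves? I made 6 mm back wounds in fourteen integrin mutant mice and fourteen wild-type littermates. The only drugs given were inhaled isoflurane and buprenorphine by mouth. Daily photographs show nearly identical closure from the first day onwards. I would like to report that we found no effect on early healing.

Most people would compare each mouse's area under the normalised closure curve over days 0–5, and that is right here. Overlap becomes suspect when bupivacaine is injected at the wound, since it can slow early healing and erase a genotype gap even with identical dosing. Findings on that are mixed, so anyone using it should check against saline. Your mice received no local anaesthetic, so you need no such repeat. Report no detected difference for this strain and regimen, with a confidence interval showing how large an effect remains plausible.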